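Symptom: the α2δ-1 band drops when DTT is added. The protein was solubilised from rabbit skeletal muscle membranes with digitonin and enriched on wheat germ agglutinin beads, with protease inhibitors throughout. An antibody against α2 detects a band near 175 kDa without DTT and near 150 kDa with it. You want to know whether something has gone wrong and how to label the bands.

Diagnosis: this is the expected behaviour of the mature subunit. Its α2 and δ chains are cut from one precursor and stay joined by disulphide bonding until you reduce them.

A similar drop needs caution when the sample is soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells. That material can run about 20 kDa lower with DTT while remaining mostly one chain, so it calls for a C-terminal blot and intact masses before and after reduction. Your sample came from muscle membranes. Native, membrane-anchored α2δ-1 is normally processed, and the ordinary interpretation applies without those extra tests.

Action: record the result as usual.

1. Take two equal portions of the preparation and add SDS sample buffer to each.
2. Add fresh DTT to 50 mM in one portion and the same volume of water to the other. Heat both at 70 °C for 10 minutes.
3. Run them on one gel with size markers. Leave an empty lane between them, because reducing agent can diffuse sideways.
4. Transfer, probe with the α2 antibody, and estimate each apparent size from the markers. If your existing blot already shows a clean pair of lanes, simply use that.
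5. Label the 175 kDa band as disulphide-linked α2δ-1 and the 150 kDa band as α2. Expect no δ band, since this antibody does not recognise that chain.
6. State the tissue source in the legend and describe the sizes as apparent. Glycans affect migration, so the gap between the bands is not an accurate mass for δ.

A suitable legend would say that native α2δ-1 showed the expected shift on reduction, consistent with separation of α2 from δ. The shift indicates no fault, and you can continue with the planned work.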